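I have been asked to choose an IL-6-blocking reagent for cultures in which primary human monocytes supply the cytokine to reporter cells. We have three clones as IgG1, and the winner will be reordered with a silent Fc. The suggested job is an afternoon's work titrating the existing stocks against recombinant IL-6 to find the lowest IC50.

Monocytes carry Fcγ receptors, and we are changing the Fc after choosing. With THP-1-derived IL-23, silencing costs roughly tenfold in co-culture potency while leaving premix potency intact. Receptor-bound antibody may catch cytokine at release, or the producers may swallow and clear the complexes. IL-6 need not behave that way, but recombinant protein cannot tell me.

I will titrate matched active and silent versions to both plateaus, in monocyte co-culture and in conditioned medium, using the same reporter. If only co-culture separates them, I will choose among the silent versions there.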